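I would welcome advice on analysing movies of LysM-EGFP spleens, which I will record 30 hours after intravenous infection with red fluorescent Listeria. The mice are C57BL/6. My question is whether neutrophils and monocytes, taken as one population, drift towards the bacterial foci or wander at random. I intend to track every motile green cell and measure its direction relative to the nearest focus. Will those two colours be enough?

Yes, go ahead with those two colours. Established Listeria infection erases the useful brightness difference between splenic neutrophils and monocytes in this strain, which matters when you want to name either subset from EGFP. You are asking about them as one population, so your answer does not depend on which is which.

Correct the movies for tissue drift, then divide each track's net approach to the focus by its path length. Average within each mouse and test whether the values exceed zero. Report the result as the directional bias of myelomonocytic cells.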